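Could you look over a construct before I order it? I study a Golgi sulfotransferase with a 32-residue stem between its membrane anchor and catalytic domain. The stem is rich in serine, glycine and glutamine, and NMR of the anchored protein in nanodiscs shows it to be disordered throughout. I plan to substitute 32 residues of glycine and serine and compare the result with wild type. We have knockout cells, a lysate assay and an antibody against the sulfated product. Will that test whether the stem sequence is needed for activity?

Activity readings from a stem swap reflect both the side chains that were removed and any change in how the catalytic domain is tethered. The tether changes greatly when a helix, spanning about 1.5 Å per residue, becomes a flexible chain that can reach about 3.5 Å per residue. In that case an equal count can be too long, and a series including a linker of about half the count is needed.

Your NMR data show that the stem is already a flexible chain. Replacing its 32 residues with 32 others keeps roughly the same reach, so there is no helix to correct for. Go ahead with your design.

1. Build the replacement with the anchor and catalytic domain unchanged. Give it and wild type the same tag at the catalytic end, and verify both plasmids.
2. Express them in the knockout cells alongside an empty vector, using at least three independent transfections.
3. Measure the cellular sulfated product with your antibody, taking the empty vector as background.
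4. Assay lysates within the linear range and divide activity by enzyme abundance. Count cleaved forms likely to hold the whole catalytic domain, since leaving them out can inflate specific activity.
5. Stain for Golgi and endoplasmic reticulum markers to confirm that the protein reaches its destination.
6. Compare the replacement with wild type. Full rescue means the native sequence is unnecessary for activity at this expression level. A loss with normal localization points toward a contribution from the native residues, which you can test with smaller substitutions. A loss with retention calls for examining folding and trafficking first.
7. If you also want to make claims about stability or assembly, run a cycloheximide chase and co-immunoprecipitate differently tagged copies, because normal activity guarantees neither.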